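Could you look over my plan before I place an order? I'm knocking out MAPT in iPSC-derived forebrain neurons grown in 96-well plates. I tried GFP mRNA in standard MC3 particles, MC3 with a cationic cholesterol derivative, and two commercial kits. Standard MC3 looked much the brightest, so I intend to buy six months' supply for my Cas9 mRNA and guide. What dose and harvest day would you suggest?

Your signal came from neurons translating one small mRNA. Indels will require the much larger Cas9 transcript and its guide to be active together, and the best carrier for that can differ. Even a particle around four times brighter can be the poorer editor by twofold. This rests on sparse evidence and MC3 may still win, but hold the order until you have compared all four directly.

Buy just enough to load each with Cas9 mRNA and the same chemically modified MAPT guide at a 1:1 mass ratio. Try 125 ng total RNA in 100 µL per 20,000 neurons, and a lower dose so saturation cannot conceal a gap. Use at least three wells for each. Harvest for sequencing near day 14, because edits keep building in neurons.

Take ratios of mean indel fractions within each dose, and check cell health. Place the big order once the advantage holds with new particles on a new differentiation. If batch differences swamp it, go by toxicity and price. Test again whenever you change what the particles carry.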